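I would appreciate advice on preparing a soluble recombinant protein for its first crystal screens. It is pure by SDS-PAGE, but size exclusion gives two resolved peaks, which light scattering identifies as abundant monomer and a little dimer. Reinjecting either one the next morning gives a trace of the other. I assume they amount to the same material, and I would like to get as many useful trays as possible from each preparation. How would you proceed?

Treat them as two samples. Exchange that slow lets each enter a drop nearly pure, and crystals may come from just one, before storage has remixed it. Your overnight check also says little about the endpoint. After several days, dimer could exceed monomer and fill a complete set of screens.

1. Leave a third to a half of the next preparation at 4 °C and several mg/mL.
2. Separate the rest, reject the overlapping fractions and set trays straight away.
3. Analyse identical injections of the stored portion daily for at least three days. Plot D/(D + M), where D and M are the dimer and monomer areas.
4. Fractionate when the curve flattens, or sooner if the void peak rises or total area declines. Check reducing and nonreducing gels for proteolysis and disulfides.
5. Concentrate and dispense both pools immediately, using the same screens, mg/mL and temperature. Snap-freeze spare aliquots.
6. Label trays with species and time since elution.

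Support for this is only qualitative, so let your own curve set the timing and your trays identify the useful form.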